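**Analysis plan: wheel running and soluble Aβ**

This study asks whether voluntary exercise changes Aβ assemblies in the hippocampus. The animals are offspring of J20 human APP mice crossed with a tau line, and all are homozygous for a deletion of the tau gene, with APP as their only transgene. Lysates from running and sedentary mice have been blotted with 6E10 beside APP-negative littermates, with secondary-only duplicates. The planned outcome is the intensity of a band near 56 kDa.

We will use the APP-negative littermates as the genetic control and quantify the band as planned. A tau-only transgenic control becomes necessary when animals also express human tau, since such brain can yield a 6E10 band near 55 kDa without human APP, possibly by cross-reaction. The tau line in this cross is a knockout, so there is no human tau to account for. We will normalize intensity to total protein and compare running with sedentary mice, applying the usual checks for IgG, APP fragments and Aβ identity before calling the band an oligomer.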